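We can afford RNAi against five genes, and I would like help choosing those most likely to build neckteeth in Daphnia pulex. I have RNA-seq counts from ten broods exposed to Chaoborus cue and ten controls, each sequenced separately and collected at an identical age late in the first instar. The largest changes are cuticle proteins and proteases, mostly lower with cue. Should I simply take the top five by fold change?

Rebuild the ranking first. Equally old broods can occupy different molt sub-stages, and if more controls had reached premolt, ordinary molting genes would top your list. You could spend all five knockdowns on them.

Color a PCA of your 500 most variable genes by kkv (chitin synthase 1) and nvd1 (neverland1), which both climb as molting approaches. Label any sub-stages, count the exposed and control broods in each, and retain only sub-stages with replicates of both. If nothing splits, retain everything.

Next, take PC1 of the two markers' variance-stabilized counts as a phase score. Among matched broods, run a likelihood-ratio test of `~ phase + treatment` versus `~ phase`. If the groups' scores do not overlap, you need better-matched broods before choosing targets.

Pick genes whose effects remain large after matching and adjustment. Cuticle proteins and proteases stay eligible, since many respond to both molting and cue. A gene whose effect vanishes might reflect a cue-induced delay, which remains unproven, but it is a weak bet for building neckteeth.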